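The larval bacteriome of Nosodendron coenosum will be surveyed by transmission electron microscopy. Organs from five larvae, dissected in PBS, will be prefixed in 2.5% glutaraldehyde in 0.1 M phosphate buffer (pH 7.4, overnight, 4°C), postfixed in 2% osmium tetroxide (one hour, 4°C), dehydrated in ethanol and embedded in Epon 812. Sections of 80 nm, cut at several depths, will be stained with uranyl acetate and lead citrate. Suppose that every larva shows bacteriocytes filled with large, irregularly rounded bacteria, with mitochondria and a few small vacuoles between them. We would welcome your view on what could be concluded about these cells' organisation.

The main thing to weigh is whether preparation could create the irregular outlines and vacuoles. Glutaraldehyde penetrates roughly half a millimetre within an hour or a few, so overnight is ample for a dissected organ probably a few hundred micrometres thick. Osmium is slower, reaching perhaps 0.2 to 0.5 mm in your cold hour. An unusually thick organ might have a pale core, but that would show as a gradient between your section depths.

Osmotic distortion also seems unlikely to dominate. The buffer supplies roughly 220 mOsm, with a partial contribution from the aldehyde, against perhaps 300 to 450 in haemolymph. That mismatch could wrinkle membranes or add a small vacuole, but would hardly turn ordinary rods into large, rounded cells. Damage on that scale should also swell the mitochondria and disrupt the cytoplasm, and irregular shapes are common among long-established insect symbionts.

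You could therefore conclude that these larval bacteriocytes are densely packed with large, pleomorphic intracellular bacteria, with host mitochondria and a few small vacuoles in the intervening cytoplasm. I would describe the vacuoles without assigning them a function, and leave the bacteria's identity to sequencing and in situ hybridisation.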